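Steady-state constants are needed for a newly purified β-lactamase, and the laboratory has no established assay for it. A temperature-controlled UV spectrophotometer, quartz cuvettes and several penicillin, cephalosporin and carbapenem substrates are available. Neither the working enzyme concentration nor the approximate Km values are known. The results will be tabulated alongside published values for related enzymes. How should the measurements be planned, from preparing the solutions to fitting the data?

Follow hydrolysis directly in the UV, scouting each substrate before measuring initial rates around its Km. Match the conditions of the papers being compared, including buffer concentration and salt, or default to 10 mM HEPES with 150 mM NaCl, pH 7.0, at 30 °C. For a metalloenzyme, use 50 mM HEPES, pH 7.5, with about 50 µM zinc sulfate. For class D, use 50 mM sodium phosphate, pH 7.0, and add 25 to 50 mM sodium bicarbonate.

The customary 50 mM phosphate competitively inhibits KPC-2, raising Km severalfold, but barely affects TEM-1. A new enzyme's sensitivity is hard to predict, even to HEPES, so once the assay works, compare one substrate's curves in 10 and 100 mM buffer, equalizing ionic strength with NaCl. If Km rises while kcat holds steady, use a dilute or different buffer, and label any constants measured in the inhibitory one as apparent.

Determine enzyme concentration from A280 and the calculated extinction coefficient, and dilute it on ice in buffer containing 0.1 mg/mL BSA to limit adsorption. Prepare substrates daily at about 10 mM, especially the unstable carbapenems. Monitor penicillins at 235 nm, most cephalosporins near 260 nm and carbapenems near 300 nm. Typical absorption coefficient changes are roughly 800, 7,000 to 9,000 and 6,500 to 9,000 per molar per centimetre, respectively, but measure each by complete hydrolysis.

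Scout with 100 µM substrate (500 µM for penicillins) and 1 nM enzyme, adjusting the enzyme tenfold until the slope is convenient. Poor substrates may need 100 nM or more. Let one reaction finish, since its curvature gives a rough Km. Then run about eight concentrations from 0.2 to 5 times Km in triplicate, fitting the first 5 to 10% of hydrolysis. Include blanks without enzyme, confirm that rate doubles with enzyme, and keep absorbance below about 1.5, using shorter paths if necessary. Repeat a reference reaction periodically to catch activity loss.

Convert slopes to molar rates and fit the Michaelis-Menten equation by nonlinear regression, dividing Vmax by enzyme concentration for kcat. If saturation is unreachable, report only kcat/Km from the initial linear dependence. If Km is too low to measure, obtain it as a competitive Ki against a reporter such as nitrocefin, and take kcat from saturated rates. Where traces show a burst, use the later steady rate and say so.

Tabulate the constants with errors and conditions, ideally from two preparations, noting that kcat assumes fully active enzyme. Twofold differences between laboratories rarely mean much, and unmatched buffers can cause larger ones.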